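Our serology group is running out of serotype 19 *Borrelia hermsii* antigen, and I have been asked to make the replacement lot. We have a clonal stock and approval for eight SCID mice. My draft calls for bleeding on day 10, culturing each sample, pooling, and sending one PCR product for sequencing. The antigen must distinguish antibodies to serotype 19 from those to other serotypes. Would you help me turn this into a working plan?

The biggest change is to bleed earlier. On your schedule, I would expect most cultures to hold both serotype 19 and switched variants. SCID mice spare the founder from clearance, but they do nothing to stop spontaneous vmp gene conversion. Your pooled sequence could still match serotype 19 best while the antigen carries other Vmps. Low quoted switching rates are no safeguard, since they can understate what typing reveals.

1. Type the stock you actually inoculate, and save its DNA for comparison. Decide now how much variant material your assay can tolerate.
2. Use a couple of the mice for a pilot, typing serial samples from day 3 onward. The grounds for expecting no detectable switching that early come from immunocompetent mice, so it needs checking in yours. My day-10 forecast also rests on little evidence, and your serotype and dose may behave differently.
3. Harvest the remaining animals on the earliest acceptable day that supplies enough antigen. Keep cultures separate and short, because switching continues in medium.
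4. Amplify each culture's expression locus, and run digested and undigested products next to the reference. Suspect a mixture if a complete digest has surplus bands or its fragments add up to more than the amplicon.
5. Look through every trace yourself for double peaks. For unclear ones, use deep sequencing or sequence cloned amplicons. The chance of catching a variant at fraction f among n clones is 1 − (1 − f)^n. Five clones overlook a 20 percent variant about a third of the time, and you need around 60 to catch a 5 percent variant with 95 percent probability.
6. Pool only the cultures that pass, then verify the protein by immunoblot.

If few pass, collect sooner still, or reclone by limiting dilution and type again. Because your assay must separate serotypes, also consider using recombinant Vmp as the antigen.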